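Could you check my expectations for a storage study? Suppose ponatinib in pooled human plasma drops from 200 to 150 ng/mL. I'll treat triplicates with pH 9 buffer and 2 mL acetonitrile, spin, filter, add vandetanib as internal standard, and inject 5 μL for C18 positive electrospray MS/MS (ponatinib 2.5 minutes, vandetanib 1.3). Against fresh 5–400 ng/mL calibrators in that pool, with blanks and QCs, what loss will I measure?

The true loss is 50 out of 200 ng/mL, or 25%, and both concentrations lie well inside the calibration range. The question is whether anything makes the response per unit of ponatinib differ between stored samples and fresh calibrators.

Ion suppression is one candidate. Acetonitrile precipitation leaves phospholipids and salts behind, and vandetanib, eluting at 1.3 minutes, cannot be relied on to correct suppression at 2.5 minutes. However, the calibrators are made in the same plasma pool and processed the same way. Even a 30% suppression would lower standards and samples alike and disappear on back-calculation. Only a difference caused by storage would matter. Lipid composition can change as plasma ages, but hiding the loss would require the stored extracts to respond about a third more strongly than fresh ones, and shifting it by five percentage points would require a difference of about 7%. With the plasma diluted in 2 mL of acetonitrile and only 5 μL injected, the first is implausible and any real difference is probably smaller than the second.

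The late addition of vandetanib also deserves a look, since it cannot correct for drug lost in the pellet or on the filter. Again, a consistent fractional loss is shared by the calibrators. Provided volumes and handling are the same throughout, what remains is mostly tube-to-tube scatter, roughly a few percent, which the triplicates and QCs will reveal. There is little reason for recovery to differ appreciably between 150 and 200 ng/mL.

The stored samples should therefore read about 150 ng/mL against a starting value of about 200, giving a measured loss of about 25%, or 75% remaining. Ordinary assay imprecision might put an individual estimate roughly between 20% and 30%, but the method as planned should report the loss faithfully.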